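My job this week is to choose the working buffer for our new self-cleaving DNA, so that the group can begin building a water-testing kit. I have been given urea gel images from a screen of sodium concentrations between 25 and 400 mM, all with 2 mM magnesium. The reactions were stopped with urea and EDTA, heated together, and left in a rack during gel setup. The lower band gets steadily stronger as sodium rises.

Most people would plot the lower band's share and pick the highest point. But I notice that each increase in reaction sodium also increased sodium in the loaded sample. EDTA won't remove it, and a few minutes in that rack could let uncut guanine-rich strands fold into something that runs like product. I might be optimizing folding.

I'll put an all-DNA version through the old procedure. If it gives the lower band without a ribonucleotide, these images cannot be trusted to measure RNA cleavage.

I'll also redo the screen so that every sample reaches the gel equally free of salt. That means 4 mM EDTA to quench, ethanol precipitation, a 70% ethanol rinse, and resuspension in 7 M urea plus EDTA with no salt added. Each tube gets five minutes at 90 °C and goes straight into its well.

Sodium might really help catalysis. If the trend survives and I can detect the small fragment too, I'll choose the buffer from the new curve. If the band vanishes, the kit must wait.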